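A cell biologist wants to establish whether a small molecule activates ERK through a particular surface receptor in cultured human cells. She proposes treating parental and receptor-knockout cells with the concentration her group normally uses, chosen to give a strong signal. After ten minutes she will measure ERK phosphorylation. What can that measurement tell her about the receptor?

Test both lines with vehicle, the usual concentration, and tenfold and hundredfold dilutions. The reasoning runs as follows.

1. A blot records total phosphorylation, whatever input produced it.

2. Suppose each line's rise above baseline is R = M × d/(K + d), where d is dose, M is the maximum and K is the half-maximal dose.

3. Suppose also that losing the receptor raises K without abolishing the response. When d greatly exceeds both K values, each line approaches its maximum, hiding the shift.

4. Between the two K values, parental cells respond well and knockout cells respond weakly. Dilution searches for that window.

This model is only illustrative. High doses do partly hide sensor dependence for fludioxonil in some fungal cultures, but whether her compound behaves similarly is unknown until she tests it.

She should also measure a target transcript, sample later for delayed responses, and compare each line with its own vehicle and untreated parental cells.

If only parental cells ever respond, she keeps her dose. If the curves match down to silence, the receptor is unnecessary. If the knockout responds only at the top, she judges dependence at lower doses that still activate parental cells.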